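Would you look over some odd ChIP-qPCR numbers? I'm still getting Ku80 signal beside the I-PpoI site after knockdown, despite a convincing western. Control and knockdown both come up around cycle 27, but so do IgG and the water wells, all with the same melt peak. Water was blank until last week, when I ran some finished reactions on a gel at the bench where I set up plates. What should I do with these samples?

Keep the ChIP samples, but discard these numbers. Water at cycle 27 with the same melt peak almost certainly means amplicon carryover from that gel, so the run says nothing about Ku80.

1. Leave the ChIP and input tubes closed until you have a clean setup. Replace opened water, master mix and working primers, plus any primer stocks opened there since.

2. Wipe the bench, racks and tube exteriors with fresh 10% bleach, allow ten minutes, then wipe with water. Ethanol won't destroy DNA. Set up elsewhere with filter tips and pipettes that have never handled PCR products.

3. Run about six water wells and a clean genomic DNA positive. If the water still amplifies, order primers beside the cut that lie outside the old amplicon.

4. Once water is blank, rerun input, IgG and Ku80 samples, including a distant locus and uncut controls if available. If IgG returns to its usual background, you can compare percent input. Any Ku80 enrichment left in the knockdown may then be real, since a pool that looks small by western can still supply a break.

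5. If IgG stays near 27, the eluates are probably contaminated. The new primers should rescue them, so you're unlikely to need another ChIP.

From now on, open finished reactions only in a separate area. A dUTP/UNG mix helps prevent recurrence, though it won't remove old product made without dUTP.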